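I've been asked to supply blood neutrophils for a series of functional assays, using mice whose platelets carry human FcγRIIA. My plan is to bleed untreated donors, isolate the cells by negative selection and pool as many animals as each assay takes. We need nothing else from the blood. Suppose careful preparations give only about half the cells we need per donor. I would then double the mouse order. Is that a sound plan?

Doubling the order could spend animals I don't need. In these mice, negative selection can yield far fewer neutrophils from untreated donors than from platelet-depleted ones. Neutrophils with platelets stuck to them may be discarded during selection, although depletion might instead raise circulating counts. The evidence on the size of the gap and the frequency of aggregates is thin, so I should look at our own blood first.

On one routine isolation, I'll count Ly6G-positive cells and their CD41-positive share before and after selection. Recovery is the number of Ly6G-positive cells coming out divided by the number going in. If recovery is poor but few starting neutrophils carry CD41, I'll troubleshoot the kit and my handling.

If aggregates are common and clean handling still leaves us short, I'll pilot platelet depletion under our animal approval. The best regimen isn't established, but a starting point is about 2 µg/g of anti-GPIbα antibody intravenously, several hours to a day before bleeding. I'll confirm more than 90% depletion using CD41. Because these mice express human FcγRIIA, I must watch them for shock or thrombosis.

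That first run needs isotype-treated donors too, so that I can compare yield per mL, neutrophil activation and our functional readout. Depletion can give two to three times as many cells per mL, which would cover our shortfall. It has no apparent effect on downstream assays, but I can't assume that for ours. It also adds a procedure and a bleeding risk, and yields may vary more.

If the assays allow it, EDTA or P-selectin blockade on a split sample would be cheaper to try, though neither is proven.

I'll hold the larger order and do the staining first. If that leads to a pilot, I'll keep depletion provided yield rises while activation and our readout stay unchanged.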